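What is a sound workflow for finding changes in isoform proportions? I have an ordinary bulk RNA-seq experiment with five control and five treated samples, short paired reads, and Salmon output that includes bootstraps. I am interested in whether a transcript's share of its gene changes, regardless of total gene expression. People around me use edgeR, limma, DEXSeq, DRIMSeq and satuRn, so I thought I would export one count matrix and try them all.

**Best answer:** Divide each transcript's counts by its quantification overdispersion, but only for the models that benefit. Reads compatible with multiple isoforms make estimates noisier than their size suggests, and your bootstraps measure by how much.

```r
catch <- catchSalmon(paths)
divided <- catch$counts / catch$annotation$Overdispersion
```

A single matrix will not serve all five packages. Use `divided` for edgeR, limma and DEXSeq's gene-level tests; DEXSeq's transcript tests remain too liberal. Use `catch$counts` for satuRn, whose rankings get worse after division. Unequal divisors may distort the shares it models, though that explanation is untested. DRIMSeq gives excess false discoveries either way.

At five per group, expect very little from satuRn's recommended empirical P-values. The rewritten diffSplice finds much more while controlling false discoveries. It requires edgeR 4.6 and limma 3.64 or newer, and it is a different function from diffSpliceDGE. With `ids` holding GeneID and TranscriptID columns in matching row order, run this:

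```r
design <- model.matrix(~ group)
y <- DGEList(divided, genes = ids)
y <- y[filterByExpr(y, design), , keep.lib.sizes = FALSE]
y <- normLibSizes(y)
fit <- glmQLFit(y, design)
ds <- diffSplice(fit, coef = 2, geneid = "GeneID", exonid = "TranscriptID")
topSplice(ds, test = "t")
```

That ranks transcripts. For genes, `test = "simes"` is stronger when one isoform stands apart, and `test = "F"` when several move. Looser filtering can add hits at your sample size, but they are less dependable. For random blocks or sample weights, substitute voomLmFit and drop `coef` from diffSplice, remembering that its transcript tests run slightly liberal.

Support comes from the developers' simulations, which left out highly variable cohorts and unannotated transcripts, and results elsewhere are mixed. Test it yourself by comparing plotBCV before and after division, following estimateDisp. Ambiguous transcripts should settle onto the curve, prior degrees of freedom should increase, and t-test and F-test P-values should look uniform apart from a spike near zero.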